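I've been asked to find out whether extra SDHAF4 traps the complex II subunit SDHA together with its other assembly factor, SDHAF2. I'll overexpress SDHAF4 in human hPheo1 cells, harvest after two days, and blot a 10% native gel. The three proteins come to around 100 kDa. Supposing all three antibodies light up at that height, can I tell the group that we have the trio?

I can't, because SDHAF4 overexpressed in hPheo1 cells forms a ladder. With purified human proteins on 10% gels, one SDHAF4 oligomer sits near 100 kDa alongside SDHA–SDHAF2, whereas the real trio runs near 150 kDa. Other labs place these complexes lower, so I need local reference lanes.

I'll run cold extract next to SDHAF4 dilutions, each partner alone and complexes of verified composition, then probe the full lanes for all three. If purified SDHAF4 gives a ladder, a single band on a total-protein-stained SDS gel will indicate self-oligomers. If a rung overlaps my band, I'll knock out SDHA while keeping SDHAF4 levels comparable. A signal that stays probably isn't from an SDHA complex, while one that vanishes supports binding. I'll also co-immunoprecipitate.

My benchmate asks, "Does anyone actually know why such a tiny protein slows things down so much?"

The cause is unsettled. Its disorder could be responsible, and so could its charge. The controls work either way, so I'll run them and claim the trio only where position and binding agree.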